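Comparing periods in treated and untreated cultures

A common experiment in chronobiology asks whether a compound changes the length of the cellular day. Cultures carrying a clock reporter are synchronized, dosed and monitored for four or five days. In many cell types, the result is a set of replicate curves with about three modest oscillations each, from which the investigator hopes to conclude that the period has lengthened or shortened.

One significant test cannot settle this. When cycles are few and shallow, changes in waveform can make different estimators yield significant effects in opposite directions. Replication does not remove a bias that the cultures share.

Fit a damped cosine to every detrended curve, and also measure the average spacing of its peaks, troughs, rising mean-crossings and falling mean-crossings. Run five separate group comparisons, correct for multiple testing, and present them all. When directions agree, give the range of effects. Treat an isolated effect as provisional. Opposing significant effects establish no consistent change.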